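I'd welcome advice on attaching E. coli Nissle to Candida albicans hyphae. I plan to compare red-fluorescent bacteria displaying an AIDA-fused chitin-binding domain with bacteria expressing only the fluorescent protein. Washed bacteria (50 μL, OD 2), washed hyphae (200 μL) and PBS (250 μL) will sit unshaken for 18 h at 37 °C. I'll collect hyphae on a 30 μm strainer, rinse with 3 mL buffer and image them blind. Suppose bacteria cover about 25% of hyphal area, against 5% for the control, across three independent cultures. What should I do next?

Take that as good evidence that your display construct attaches Nissle to hyphae, and move on to testing it under the conditions in which you want to use it. A fivefold increase in coverage, repeated in three independent cultures and scored blind, is a substantial effect.

Your control lacks the AIDA anchor as well as the binding domain, so it is natural to wonder whether the anchor is doing the sticking, especially as native AIDA-I is an adhesin. However, that adhesive activity resides in the passenger region, which standard display constructs replace with the cargo. What remains is a linker and a barrel largely buried in the outer membrane. It is an unlikely source of an extra 20 percentage points of coverage when the cargo is a domain that binds a component of the fungal wall. I would not hold up the work for an anchor-only strain.

Both strains also share the same settling time, straining and rinse, so passive trapping and Nissle's own adhesiveness are already represented in the 5% baseline.

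Next, run a time course, for example at 1, 3, 6 and 18 hours, and repeat the comparison with gentle mixing in a relevant medium, such as simulated intestinal fluid with mucin. Keep the same control and treat each culture as one replicate. This will tell you how quickly attachment develops and how well it holds outside still PBS.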